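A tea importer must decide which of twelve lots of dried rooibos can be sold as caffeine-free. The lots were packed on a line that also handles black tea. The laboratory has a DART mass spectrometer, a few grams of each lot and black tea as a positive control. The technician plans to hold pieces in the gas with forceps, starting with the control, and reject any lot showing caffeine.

**1. How could this plan condemn a good lot?**

Dried leaves can scorch and shed in the hot gas, even when they look intact. Black tea fragments lodged in the inlet may keep releasing caffeine, which is then attributed to the rooibos.

**2. How should the samples be presented?**

Enclose them in paper, which holds back solids but passes desorbed compounds. With gloves on, fold a 7 cm cellulose filter disc in half twice. Put 10 mg in the cone's tip, clamp it shut and fix the tip on the gas axis, with the source 3 cm from the inlet. Start with positive mode, helium at 3 L/min and 350 °C, a 50 V grid and 30 seconds. Use fresh cones at a constant height, and run an empty one first and after every strong signal.

**3. What evidence supports a decision on each lot?**

Caffeine that recurs in fresh portions after clean blanks justifies holding the lot. A negative cannot establish the label claim, because the screen is qualitative and paper can weaken faint signals. Confirm by extraction and LC-MS/MS before release.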